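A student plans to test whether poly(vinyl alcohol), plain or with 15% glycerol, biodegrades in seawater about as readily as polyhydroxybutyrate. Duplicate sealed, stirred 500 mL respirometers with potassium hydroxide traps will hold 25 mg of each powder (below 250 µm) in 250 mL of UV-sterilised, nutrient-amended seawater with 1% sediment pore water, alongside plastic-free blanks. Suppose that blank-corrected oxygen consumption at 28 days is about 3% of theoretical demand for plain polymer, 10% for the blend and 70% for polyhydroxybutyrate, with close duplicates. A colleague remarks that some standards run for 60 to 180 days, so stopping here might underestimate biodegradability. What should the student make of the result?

I start with what the respirometer senses, which is oxygen consumed in oxidising anything in the bottle. The blanks account for the seawater and inoculum, but the blend brings its own easy food. Glycerol needs about 1.22 g of oxygen per gram and poly(vinyl alcohol) about 1.82, so 15% glycerol represents roughly 11% of the blend's demand. If the polymer were barely touched and the glycerol largely respired, I would expect about the 10% observed. Even the plain polymer's 3% is only about 1.4 mg of oxygen, which residual acetate or other impurities could partly explain.

Could stopping at 28 days hide degradation? Degraders of poly(vinyl alcohol) can be scarce and slow to establish, so a later rise is possible, and I would look at whether the curves are turning upward. But the question is whether it degrades about as readily as polyhydroxybutyrate. That reached 70% under the same conditions, showing that the inoculum was active and the oxygen supply sufficient for far greater uptake. Closing the gap would take a more than twentyfold increase, and needing extra months to do so would itself mean less ready degradation.

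I would conclude that poly(vinyl alcohol), plain or blended, biodegrades far less readily than polyhydroxybutyrate in this seawater test. The blend's extra uptake is most likely glycerol oxidation and gives no evidence of improved polymer breakdown. The student can report this as a 28-day result, with a longer run needed only for claims about eventual persistence.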